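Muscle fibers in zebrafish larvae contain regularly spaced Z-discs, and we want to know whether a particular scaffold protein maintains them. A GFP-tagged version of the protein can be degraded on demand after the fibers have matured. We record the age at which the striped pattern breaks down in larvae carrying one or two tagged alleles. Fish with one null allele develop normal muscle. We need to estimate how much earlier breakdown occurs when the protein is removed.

Start with assembly. Let a fraction f of incorporated subunits be tagged, and suppose each attachment needs all n of its subunits. With random mixing, complete degradation and no replacement, the fraction of attachments surviving is (1 − f)^n.

In null/+ fish, f is zero and all survive. In induced tagged homozygotes, f is one and none survive. In induced heterozygotes, f lies between, so some attachments break although the gene is haplosufficient. This model is unproven, but it shows why the two kinds of heterozygote need not match.

Now let full removal advance breakdown by D and heterozygous removal advance it by H. Comparing the induced groups yields D − H. If H is about half of D, as it can be for cohesin, half the answer disappears.

To recover D, compare induced homozygotes with homozygous siblings lacking the degrader. Treat induced heterozygotes as partial loss, and measure H against their own degrader-free siblings. That check matters because the evidence is narrow, labs report conflicting results, and rapidly exchanging subunits might be replaced harmlessly.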